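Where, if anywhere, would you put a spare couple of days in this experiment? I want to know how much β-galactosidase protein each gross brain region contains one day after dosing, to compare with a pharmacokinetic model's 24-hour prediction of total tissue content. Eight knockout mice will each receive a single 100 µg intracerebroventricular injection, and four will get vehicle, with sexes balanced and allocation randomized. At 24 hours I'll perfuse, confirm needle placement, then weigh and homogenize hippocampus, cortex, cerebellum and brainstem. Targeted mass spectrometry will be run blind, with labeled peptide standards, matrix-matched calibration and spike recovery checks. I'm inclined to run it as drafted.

The model predicts total tissue content at 24 hours, and a weighed homogenate collected at 24 hours measures that quantity. Homogenization cannot distinguish enzyme inside lysosomes from enzyme between cells, and it averages away any steep gradient near the ventricles. Those limits would matter for a claim about cellular uptake or therapeutic reach, but neither affects a regional total. Likewise, an activity assay would answer a different question from how much protein is present.

The more relevant risks concern whether the signal belongs to the delivered dose. Knockout animals should contribute little or no endogenous protein, and the vehicle group will reveal any residual product or interfering peptide. Perfusion removes blood-borne material, while confirming needle placement addresses missed injections. Regional differences in extraction and ion suppression could distort the comparison, but labeled standards, matrix-matched calibration and spike recovery already cover them. Peptide measurements can include partly degraded enzyme, although fragments generally turn over quickly enough that this is a modest limit on interpretation.

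Sensitivity is unlikely to be the obstacle. Even a tenth of a percent of the dose in one region would be 100 ng, a plausible amount for a targeted assay, and the calibration will establish the actual quantification limit. Eight treated mice should give a useful mean and spread despite injection variability, and four controls are enough to establish background. Extra time points would test the model's kinetics, but you are asking about a single prediction. Randomization, balanced sexes and blind analysis address the main remaining sources of bias.

I would not spend the spare days on this experiment. Run it as drafted.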